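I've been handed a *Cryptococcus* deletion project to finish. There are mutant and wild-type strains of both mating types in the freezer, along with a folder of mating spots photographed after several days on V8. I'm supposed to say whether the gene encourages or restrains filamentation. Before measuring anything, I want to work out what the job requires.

These pictures come from placing a crowded drop on agar and waiting until filaments extend beyond it. They record accumulated outgrowth at the rim and hide when it began. A mutant freed from repression might be filamenting by hour 8 and still have the thinner rim when photographed. I could get the answer backwards.

What I need is onset, seen among separated cells. I'll combine partners one to one, equalize counts, and try several dilutions, keeping one where wild type still filaments. I'll tilt the suspensions across thin V8 slides and hold them at 26°C, moist and equally lit. My first visit will be at 8–9 hours, adjusted so wild type has barely started, with returns at 18 and 44.

My score will be interior filaments divided by cells. An earlier start and higher score point to restraint, and a later start and lower score point to encouragement. Reports from other groups are mixed, so I'll compare fresh spots and check pheromone RNA every 3 hours from mixing through 12, then at 24.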